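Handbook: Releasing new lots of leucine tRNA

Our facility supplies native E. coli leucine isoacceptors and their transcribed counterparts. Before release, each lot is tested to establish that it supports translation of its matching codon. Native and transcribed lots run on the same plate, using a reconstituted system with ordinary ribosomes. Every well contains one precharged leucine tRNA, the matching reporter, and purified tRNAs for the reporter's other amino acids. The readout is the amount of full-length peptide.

1. Confirm from the plate map that each well has a single leucine tRNA. When isoacceptors share a reaction to split a codon box, native ones can invade the codons of weaker transcripts, and an all-transcript set with hyperaccurate ribosomes is the better starting point. Here they never meet, so the standard activity test is appropriate.

2. Test each lot in its supplied form on the ordinary ribosomes. With no rival isoacceptor in the well, there are no competing strengths to balance.

3. Include a well without leucine tRNA for each reporter. This measures the background from the other components.

4. Run an approved lot of the same tRNA type at the same charged concentration. Transcripts can be less active than native molecules, so each needs its own reference.

5. Subtract the background from both signals, divide the new lot's value by the reference value, and release lots that meet the usual specification. Record the result as activity on the matching codon, because that is the property this test measures.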